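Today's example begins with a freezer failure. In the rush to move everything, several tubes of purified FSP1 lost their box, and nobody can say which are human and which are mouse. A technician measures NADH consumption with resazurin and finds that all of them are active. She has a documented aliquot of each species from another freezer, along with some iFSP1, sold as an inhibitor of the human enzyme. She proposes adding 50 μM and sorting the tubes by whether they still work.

With purified FSP1, the selectivity of iFSP1 is only about fortyfold. Its reputation for human specificity comes from cells. In the resazurin reaction, the IC50 is roughly 0.33 μM for human enzyme and 13 μM for mouse. Her proposed dose would remove about four fifths of the mouse activity, and she might call every tube human.

She should begin with the documented aliquots. Holding NADH and resazurin constant, she titrates from 0.01 to 100 μM, as far as the compound dissolves. She subtracts blanks, divides by the solvent rate, and fits fraction remaining = 1/[1 + ([I]/IC50)^h], where h is the Hill slope.

The sorting dose is √(human IC50 × mouse IC50), or about 2 μM. With a slope of 1, mouse enzyme keeps around 85% of its activity there and human around 15%. These are predictions from a single laboratory's values, so her own repeated reference runs must supply two separate acceptance ranges. Any tube falling between them gets a full titration or an intact mass measurement.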